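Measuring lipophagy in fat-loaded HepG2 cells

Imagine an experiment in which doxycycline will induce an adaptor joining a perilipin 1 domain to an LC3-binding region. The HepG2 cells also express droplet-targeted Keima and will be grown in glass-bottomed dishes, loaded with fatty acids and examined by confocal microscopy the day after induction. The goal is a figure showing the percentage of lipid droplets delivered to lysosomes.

Tethering droplets to LC3 in these cells dims acidity signals in lipid-containing lysosomes, raises surface LAMP1 and drives triglyceride export. Strong induction remains easy to see, but the Keima-positive percentage will in all likelihood understate delivery by some amount. The essential tasks are to check detection against droplet location and to measure what leaves.

Use an adaptor that cannot bind LC3 as the baseline, since the perilipin 1 domain itself increases lipid storage. Image Keima, a neutral lipid stain and tagged LAMP1 in separate channels in live cells. Orient the ratio to rise with acidity. A reasonable trial cutoff is the 99th percentile of droplet ratios in neutralized cells.

In each condition, identify droplets fully enclosed by LAMP1, regardless of LysoTracker staining, and count how many pass. Those that fail were delivered and overlooked. Clamp at pH 4.5 and count again. Because free droplets also acidify, this shows only whether the reporter can still respond.

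Where many are overlooked, begin by trying enclosure itself as the count. Another option to explore is (p − b)/(s − b), where p, s and b are the passing fractions of all, enclosed and free droplets in that condition. This estimate of the lysosomal fraction needs accurate enclosure calls and becomes unstable as s nears b.

Neither count includes exported lipid. Load parallel cultures with 0.5 mM oleic and palmitic acid (2:1) for 12 hours, change to serum-free medium for 6 hours, and assay triglyceride in cells and medium. Stain surface LAMP1 on unpermeabilized cells with antibody at 1:50 for 20 minutes on ice. To test the route, knock out TRPML1 or SYT7, both of which this export requires.

Label the thresholded result "delivered" only if nearly all enclosed droplets pass in every condition and export is negligible. In any other case, label it "acidified" and show the enclosure and export measurements with it.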